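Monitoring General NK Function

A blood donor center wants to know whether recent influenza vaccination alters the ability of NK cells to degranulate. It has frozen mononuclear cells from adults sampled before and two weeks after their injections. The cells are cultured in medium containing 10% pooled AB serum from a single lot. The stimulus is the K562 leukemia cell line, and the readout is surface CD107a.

A conventional paired comparison suits this question. Pooled serum becomes a concern when the stimulus is influenza antigen. Adult IgG then binds the antigen and triggers NK cells even at baseline, so CD107a changes little across visits. That situation calls for paired plasma to assess antibodies, and IFN-γ in intact and IgG-depleted serum to assess cells. These wells, however, contain no influenza antigen. K562 cells activate NK cells directly, and influenza antibodies have nothing to bind.

Keep the serum as it is. Thaw both visits from each donor together, rest them equally, and culture them with and without targets at a fixed ratio, adding anti-CD107a at the start. Gate on live CD3-negative, CD56-positive cells and subtract the percentage positive without targets from that with targets. Report the mean within-donor change and its confidence interval.

A narrow interval around zero supports little change in this function, although it says nothing about influenza-specific responses. Reports on NK cells after vaccination are mixed, so check reproducibility with a second set of aliquots.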